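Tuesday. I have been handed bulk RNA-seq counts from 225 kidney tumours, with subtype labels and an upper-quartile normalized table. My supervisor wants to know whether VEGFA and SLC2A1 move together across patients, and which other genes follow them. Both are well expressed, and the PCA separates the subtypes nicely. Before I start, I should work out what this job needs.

Many genes' counts do not grow in proportion to library size. One factor per tumour therefore leaves trends behind: matching trends raise a correlation, and opposing ones lower it. My tidy PCA cannot exclude that.

So I'll compute every normalized gene's Spearman correlation with log library size and plot my pair against it. About 95% should lie within ±2/√225, or ±0.13. If so, the scaling stays. If far fewer do, I'll correct gene-wise before correlating, using RUV-III with pseudo-replicates that contrast large and small libraries within subtypes, then check that the subtypes survive.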